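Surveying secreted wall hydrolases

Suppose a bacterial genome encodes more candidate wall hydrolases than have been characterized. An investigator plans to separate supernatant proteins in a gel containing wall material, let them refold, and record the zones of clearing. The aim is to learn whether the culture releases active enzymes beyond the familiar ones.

Screen on autoclaved cells of both the parent and a poorly cross-linked mutant, each with and without acid stripping. Parental walls alone can leave an enzyme invisible. They miss AtlE of *Enterococcus faecalis* JH2-2, which forms a band on autoclaved weakened cells. Looser walls probably clear after fewer cuts, but the benefit could instead lie in preparation and renaturation. In other species, treat this as a possibility to check.

Use the producer's strain background where possible, and harvest at an OD600 near 0.3. After autoclaving, treat half of each batch with trichloroacetic acid or 1 M HCl, then wash. The untreated half is essential. In suspension, stripping makes some walls more digestible but abolishes digestion by AtlE; its effects in gels are not established.

Cast equal amounts in separate gels and load 20 µL of overnight supernatant beside a known hydrolase and a negative control. Renature at 37°C for 72 hours in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton. Identify bands through deletion and complementation, and take consistently blank samples to a suspension assay.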